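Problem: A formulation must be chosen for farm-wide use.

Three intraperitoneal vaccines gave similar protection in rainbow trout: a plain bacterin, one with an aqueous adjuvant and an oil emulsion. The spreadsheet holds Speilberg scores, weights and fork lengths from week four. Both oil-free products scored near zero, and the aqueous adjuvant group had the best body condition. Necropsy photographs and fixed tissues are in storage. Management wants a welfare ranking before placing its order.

Cause: The spreadsheet cannot yet support a ranking. Near-zero scores establish only that adhesions were absent or minimal at week four. The scale brings in pigment at grades 5–6, whereas trout may have pigment alone, even after unadjuvanted bacterin. Condition factor, K = 100 × weight (g) / fork length (cm)³, also rises with abdominal fluid, so the apparent winner could be swollen.

Remedy: Reopen the photographs. Assign pigmentation and adhesions their own 0–3 grades (none, single, moderate, extensive), concentrating on fat under the injection site. Mark hidden sites as unassessed. Look for distension or fluid, particularly in fish with high K.

Have the stored tissues stained with hematoxylin and eosin for inflammation and necrosis, and with martius scarlet blue for fibrin. Use controls from the same date to establish background. Compare grades by Kruskal–Wallis and Dunn's tests, and tabulate affected/examined counts.

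If the archive is inadequate, state which outcomes were not separately assessed. Keep any ranking provisional until a later sampling, because oil-associated pigment may increase. Time trends are uncertain, and the welfare cost of small spots is unknown.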